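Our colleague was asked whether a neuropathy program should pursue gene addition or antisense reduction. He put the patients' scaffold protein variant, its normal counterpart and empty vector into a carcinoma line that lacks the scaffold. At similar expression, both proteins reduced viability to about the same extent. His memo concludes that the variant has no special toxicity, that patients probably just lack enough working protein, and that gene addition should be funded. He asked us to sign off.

The funding decision should wait, because this assay has not excluded a toxic gain of function. A line without the scaffold may still make a paralog that does its job. Normal protein could then kill through excess combined activity, concealing a separate harm from the variant. Gene addition would leave that harmful variant in place.

He should measure related proteins in the host. If a relevant paralog is abundant, he should run all three plasmids after either control or paralog siRNA, confirming depletion, equal construct expression and healthy vector cells. Each viability and caspase reading should be divided by its own siRNA's vector value. The construct-by-siRNA interaction across independent repeats then tests whether the gap changes.

The telling outcome is that knockdown removes wild-type toxicity while the variant keeps killing. If a second siRNA agrees, antisense deserves priority. Continued killing by both calls for checking depletion and titrating expression.

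This masking has little precedent and an unproven mechanism. Before committing funds, compare patient cells with corrected controls and ask whether lowering the variant rescues them.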